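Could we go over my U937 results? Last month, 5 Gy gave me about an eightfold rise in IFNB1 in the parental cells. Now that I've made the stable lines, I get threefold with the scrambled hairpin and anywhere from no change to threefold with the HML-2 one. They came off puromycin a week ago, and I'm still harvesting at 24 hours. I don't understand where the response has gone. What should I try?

My best bet is that making the lines changed their baseline or responsiveness, since the scrambled control has lost much of its induction too. Until that recovers, you can't tell whether HML-2 knockdown has an effect.

First, compare unirradiated IFNB1 across the three lines in your existing data, normalized only to the reference gene. That helps separate the main possibilities:

- The baseline has risen. Transduction, hairpin expression and debris from selection can all induce interferon, shrinking the fold change even when the irradiated level is unchanged. High resting ISG15 or IFIT1 would support this. Clear out dead cells and allow another two weeks of culture. If it persists, remake the lines at an MOI around 0.3.
- The cells are still recovering, or the peak has moved. Suspect this if baseline is normal but growth is slow. The response partly depends on damaged cells dividing and forming micronuclei, so slower cells may respond after 24 hours. Use cultures above 90% viability and harvest later.
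- Something else changed since last month. If parental cells now respond poorly too, check mycoplasma, serum lot and irradiation setup, and thaw an early vial.
- Selection favored poor responders. This is likelier with clones or few survivors, and calls for fresh, larger pools.

Next, run parental, scrambled and HML-2 cells together at about 300,000 per mL, with 0 and 5 Gy, harvesting at 24, 48 and 72 hours. Include a 4 to 6 hour cGAMP treatment. A normal response puts the problem upstream of STING, while a weak one points to STING or below.

Measure knockdown in those same samples, since drift off puromycin could explain the HML-2 scatter. So could baseline IFNB1 Cts near 35, where fold changes become unreliable. If remade lines are also blunted, switch to an inducible hairpin or CRISPRi.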